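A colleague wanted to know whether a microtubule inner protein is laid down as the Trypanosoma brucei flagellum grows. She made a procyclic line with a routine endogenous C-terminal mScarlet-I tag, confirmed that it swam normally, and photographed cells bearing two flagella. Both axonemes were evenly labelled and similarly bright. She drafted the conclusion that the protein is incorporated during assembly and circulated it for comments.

Reading timing from a single tagged line is common practice, but it assumes that tagging leaves timing alone. A protein that normally arrives late can enter growing flagella once tagged at its C-terminus. The cassette replaces the 3′ untranslated region (UTR), which often controls expression, and the tag might also disrupt interactions that delay entry. Neither explanation has been tested, and the evidence for the artefact is narrow.

Her controls cannot detect it. An affected fusion still reaches the axoneme, and most microtubule inner proteins can be lost individually without slowing swimming.

She should put mScarlet-I on the N-terminus in a separate line, preserving the native 3′ UTR. For each dividing cell, she should subtract background and divide intensity per unit length in the posterior, new flagellum by that in the old one, then plot this against new flagellum length for each line. Her conclusion is supported if both plots sit near one. If they disagree, antibody staining of untagged cells should decide. Meanwhile, her draft should claim only that the fusion can enter growing axonemes.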